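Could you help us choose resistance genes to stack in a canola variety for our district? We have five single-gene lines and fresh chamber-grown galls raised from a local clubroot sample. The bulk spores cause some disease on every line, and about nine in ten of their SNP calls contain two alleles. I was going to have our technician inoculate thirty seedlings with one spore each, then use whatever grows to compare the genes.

Expect only a few infections that way, too few to guide your stack. Instead, digest the galls, pick intact spore-filled host cells, and rinse each until no free spores remain. Break each open and inoculate one pot with everything inside. Most should establish and be nearly pure, probably because one genotype dominates each cell. Only one laboratory's evidence supports this, so sequence every isolate to 40×, keeping mixed calls. Accept those with about 1% or less of called SNPs mixed. Test several per gall on your five lines, then choose genes that together cover the races found.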